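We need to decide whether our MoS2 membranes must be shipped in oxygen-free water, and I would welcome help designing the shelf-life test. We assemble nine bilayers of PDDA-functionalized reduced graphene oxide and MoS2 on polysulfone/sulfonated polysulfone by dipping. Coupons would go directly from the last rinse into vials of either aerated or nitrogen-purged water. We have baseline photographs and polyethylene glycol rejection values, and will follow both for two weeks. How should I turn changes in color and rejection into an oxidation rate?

First make sure the coating stays attached. Going directly from rinse to vial can let part of it peel away. That produces fading and leakage, which your analysis would count as oxidation, and nitrogen would not cure it.

Warm every freshly rinsed coupon at 60 °C for 10 minutes before assigning it to a vial. Leave the support partly hydrated, or it will lose its permeability. With your formulation, the short treatment should leave about four fifths of the original flow. Take new baselines afterward.

Include a few unheated coupons, since the case for this treatment rests on appearance under a single drying condition. At each sampling time, examine the water for thin brown fragments and the surface for exposed support. Then measure steady-state rejection, R = 1 − permeate concentration/feed concentration. Record any shedding as an adhesion failure, separately from chemical aging.

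Plot rejection against time for the intact coupons in each kind of water. It may well hold for the whole period. A faster decline in aerated water would favor oxygen-free shipping, but confirm oxidation chemically before calling that slope an oxidation rate.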